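A test only as strong as its best responders require can make a weaker responder look incapable. I met this twice in today's reading.

Hydrogenase enzymes on a gel are revealed by a stain that needs hydrogen. In the few percent found in an anaerobic chamber, even a major form can stay invisible, yet appear under the pure gas. The forms probably differ in how much hydrogen they need.

Touch in rats is measured with filaments of graded stiffness. The paw set ends around 15 g, but the chin of a feeding rat often needs more before the animal flinches. With that set alone, I could record a sensitive chin as numb.

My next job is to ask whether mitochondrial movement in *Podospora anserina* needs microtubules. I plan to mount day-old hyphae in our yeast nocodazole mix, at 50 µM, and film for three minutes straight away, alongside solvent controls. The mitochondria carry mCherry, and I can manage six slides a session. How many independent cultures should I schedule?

I can't count cultures yet, because I too have inherited a strength from another subject, and a stimulus below threshold fails however often it is repeated. My 50 µM corresponds to the chamber gas or the paw filaments, and the bundles to the missing band or the chin. If they stay intact, replication might only make me confident in a false "microtubules not needed".

The analogies can't supply a dose. It is a particular, unexplained fact that *Podospora* bundles can withstand 175 µM and need about 350 µM to vanish promptly. Other labs' results vary, so session one will be a check on tubulin-GFP hyphae at 0, 30, 60, 120, 175 and 350 µM. A 33 mM stock keeps DMSO near 1.1%, which I'll match throughout. I'll take the lowest dose that clears bundles before filming starts, and estimate replicates from a pilot at that dose.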